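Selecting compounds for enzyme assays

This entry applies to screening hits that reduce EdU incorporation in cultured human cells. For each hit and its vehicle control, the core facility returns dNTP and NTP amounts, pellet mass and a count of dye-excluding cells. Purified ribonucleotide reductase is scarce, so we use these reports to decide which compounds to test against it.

Picking the lowest dNTP readings is customary, but death lowers amounts per pellet and rising NTPs lower ratios, both imitating inhibition.

1. Calculate summed NTPs per intact cell to test that denominator.
2. If it is stable, compare dNTP/ΣNTP with controls, which cancels cell death. Otherwise, compare dNTPs per intact cell.
3. Prioritize hits that markedly deplete several dNTPs, because slowing replication while sparing the reductase should leave a surplus.
4. Confirm all four pools at a milder dose, because reports disagree about which accumulate.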